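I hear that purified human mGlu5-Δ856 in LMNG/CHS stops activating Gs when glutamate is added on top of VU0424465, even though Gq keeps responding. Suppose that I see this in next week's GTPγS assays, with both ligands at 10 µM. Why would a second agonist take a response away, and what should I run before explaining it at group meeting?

You should expect that loss, and it depends on the assay environment. The two ligands together give no Gs activation in LMNG/CHS, yet they activate Gs when the receptor is in bicelles, where Gq activation is higher too.

The reason is unresolved. Lipid may help keep the receptor stable and functional. Alternatively, the pair may really favor Gq, with bicelles lifting all coupling until a weak Gs response becomes visible. Either would fit, so don't present one as the answer.

You can recover the response without knowing the cause. Move part of your preparation into 12% DMPC:CHAPSO bicelles at 2.8:1 and keep the rest in detergent. Assay Gs and Gq in both with no ligand, each agonist and the pair, alongside receptor-free bicelles. Then see whether adding glutamate to VU0424465 lowers the Gs:Gq ratio in bicelles, which would support a bias toward Gq.

Bring both sets of traces to the meeting, and present the loss as a result in LMNG/CHS, with the bicelle ratios as your test of bias.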